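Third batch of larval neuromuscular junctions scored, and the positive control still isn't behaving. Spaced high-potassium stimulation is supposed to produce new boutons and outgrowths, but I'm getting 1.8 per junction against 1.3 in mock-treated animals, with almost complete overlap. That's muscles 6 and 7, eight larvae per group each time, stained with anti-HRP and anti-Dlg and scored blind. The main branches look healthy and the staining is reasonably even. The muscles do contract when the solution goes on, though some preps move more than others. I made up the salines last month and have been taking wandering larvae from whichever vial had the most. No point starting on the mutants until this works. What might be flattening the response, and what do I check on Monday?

I'd suspect overstretched preps first, especially as contraction varies. On Monday:

1. Pin loosely so larvae can contract, stretching only for fixation. Compare with your usual pinning.
2. Make fresh HL3 with 90 mM potassium and 1.5 mM calcium, reducing sodium to compensate. Budding needs calcium, and old bicarbonate saline drifts in pH.
3. Check timing. Try pulses of 2, 2, 2, 4 and 6 minutes with 15-minute rests, exchanging completely and resting again before fixation.
4. Use early wandering larvae from uncrowded, timed lays at 25°C.

Also check that you're counting HRP-positive, Dlg-negative boutons separately, including those on faint stalks that thresholding hides. Expect several per junction. If it's still flat, image the same junction live before and after, using a neuronal membrane GFP. If you score thin outgrowths, reimage after fixing too. Fixation strips filopodia from adult clock neuron terminals and might here, though new boutons normally survive it.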